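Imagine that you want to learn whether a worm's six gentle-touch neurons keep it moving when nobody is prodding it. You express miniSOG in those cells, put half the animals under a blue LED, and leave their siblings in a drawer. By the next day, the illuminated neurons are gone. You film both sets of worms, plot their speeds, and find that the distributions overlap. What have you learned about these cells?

You have learned only that illumination added little. The worms in the drawer also make miniSOG, which can hamper crawling even in darkness, so you may be comparing two defective groups. Labs differ on this, which is why you check your own animals. Measure the drawer worms against matched worms with no transgene, using undisturbed hermaphrodites on food, where the lethargy shows best. If they are already sluggish, the overlap cannot show that the neurons are dispensable. If they are normal, and light alone does nothing, your original comparison stands.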